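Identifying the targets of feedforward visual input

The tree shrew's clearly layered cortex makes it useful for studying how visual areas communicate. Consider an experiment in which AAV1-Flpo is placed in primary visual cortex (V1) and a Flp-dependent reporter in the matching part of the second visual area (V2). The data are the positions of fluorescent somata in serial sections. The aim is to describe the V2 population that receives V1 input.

A V2 neuron can acquire Flpo across a synapse or through its own axon in V1. Fluorescence looks the same either way, and the relative sizes of the projections are a poor guide. In rats, AAV1-Flpo delivered to the external globus pallidus at 7 × 10^12 vg/mL appears to switch on a striatal reporter predominantly in recipient cells, although the opposing projection is massive. The clue there is that pallidal terminals concentrate in the matrix compartment, while cells projecting back do not. Evidence from different laboratories is inconsistent, so run the following check for any new pathway.

1. Label V1 axons with an anterograde tracer and map their boutons in V2. Confirm that the injection spared neighboring sources of input.
2. In comparison animals, inject 5% FluoroGold at the same V1 site at least four days before perfusion.
3. Using an independent stain for boundaries, select a bouton-rich zone and a bouton-poor zone that contains plenty of FluoroGold cells. This choice matters most, because the test is uninformative when both routes predict the same distribution.
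4. In the viral animals, give the reporter a week after Flpo and wait more than two weeks.
5. Count somata in adjacent, equal areas of the two zones, within the reporter's spread. Calculate F = rich/(rich + poor) for each animal.
6. Confirm that a constitutive reporter with the same capsid labels the bouton-poor zone, since viral preference could imitate selective input.

Similar viral and FluoroGold fractions suggest retrograde labeling. A pronounced shift toward the boutons supports anterograde transsynaptic spread. Attributing every labeled cell in the poor zone to retrograde transport gives an approximate upper limit on contamination of (1 − viral F)/(1 − FluoroGold F). This holds only if retrograde AAV1 samples neurons like FluoroGold and the reporter performs equally in both zones.

Even a favorable outcome identifies only putative recipients. Demonstrating input to a given neuron requires optogenetic recording.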